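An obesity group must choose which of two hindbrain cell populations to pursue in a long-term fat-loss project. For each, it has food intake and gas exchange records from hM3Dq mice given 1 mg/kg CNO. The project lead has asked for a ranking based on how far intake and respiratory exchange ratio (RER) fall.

The ranking depends on what generates those falls. With gases in ml/h, RER = VCO2/VO2, so:

Fat oxidation (mg/h) = 1.67 × (VO2 − VCO2) = 1.67 × VO2 × (1 − RER).

Suppose RER moves from 0.90 to 0.80 while VO2 halves. Fat oxidation is then unchanged. Strong activation can produce this kind of pattern by inducing a torpor-like state, which also suppresses eating. Ranking at 1 mg/kg could therefore reward whichever population shuts metabolism down most.

It follows that each population needs a dose that preserves metabolic rate. After acclimation and baseline recording, give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Measure body temperature before injection and 2 and 24 hours later. Follow expenditure, (3.941 × VO2 + 1.106 × VCO2)/1000 kcal/h, hour by hour to catch transient suppression.

Rank intake and fat oxidation at each population's lowest effective dose sparing both temperature and expenditure. About 0.03 mg/kg is plausible, though unestablished across circuits. A population with no such dose cannot yet be credited with selective control.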